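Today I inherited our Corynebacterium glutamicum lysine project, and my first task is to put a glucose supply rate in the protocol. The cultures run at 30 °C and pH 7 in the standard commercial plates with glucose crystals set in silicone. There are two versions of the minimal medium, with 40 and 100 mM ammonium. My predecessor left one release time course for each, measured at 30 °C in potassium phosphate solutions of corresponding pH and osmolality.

Above all, I must measure release in the two real media, uninoculated and with their ammonium present. Ammonium cuts this silicone's measurable glucose delivery by around half, so the phosphate curves probably give double the right figure. The effect levels off near 20 mM. Both recipes should therefore suffer a similar reduction, although their osmolalities could still separate the rates.

For each medium I will sacrifice three wells at every sampling time, at 30 °C, over a full cultivation period. Weighing will tell me the evaporation loss, so I can turn concentration into mass correctly. The protocol gets the slope of mass = rate × time + initial burst, fitted only below roughly 13 mg per well in 96-well format, before saturation. Forcing the line through zero would inflate that slope.

Simply halving the old values would be too rough, and a rate borrowed from 37 °C would run high. Once the bacteria are in, I will look for exhausted glucose and a low, flat oxygen transfer rate to confirm that the supply limits growth.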